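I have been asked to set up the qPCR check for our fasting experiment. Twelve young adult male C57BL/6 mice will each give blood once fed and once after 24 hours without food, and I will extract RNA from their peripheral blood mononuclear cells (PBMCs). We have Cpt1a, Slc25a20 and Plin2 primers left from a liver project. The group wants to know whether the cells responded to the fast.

Those primers could make a good fast look like a failure. These PPARα targets rise in fasted human PBMCs, but in mouse PBMCs at 24 hours, Cpt1a and Slc25a20 show no clear rise and Plin2 falls. I will order Srebf1, Insig1 and Scd1 instead. Falling insulin turns down the SREBP-1 lipid synthesis pathway, so all three should decrease.

Seeing a decrease requires a properly fed baseline. I will bleed two hours after lights-on, then take the fasted sample at the same hour about a week later.

For each mouse, ΔCt is target Ct minus mean reference Ct, and ΔΔCt is fasted minus fed ΔCt. I want 2^(−ΔΔCt) below one across the group. Separately, I will look for lower glucose and insulin, β-hydroxybutyrate near 1 mM and roughly 13% weight loss. If those appear but the panel stays flat, I will examine baseline feeding, detection limits and cell composition.

The evidence is limited and results differ between labs, so I will first run a pilot to check direction, effect size and fed expression.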